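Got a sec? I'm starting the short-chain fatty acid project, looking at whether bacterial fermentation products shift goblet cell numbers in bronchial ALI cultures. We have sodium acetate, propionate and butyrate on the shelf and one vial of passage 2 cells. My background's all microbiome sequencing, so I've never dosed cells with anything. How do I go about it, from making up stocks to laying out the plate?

Start by expanding that vial and freezing most of it at passage 3, then run a small dose-finding pilot. Allow about six weeks.

For 1 M stocks, dissolve 0.82 g anhydrous sodium acetate (1.36 g if trihydrate), 0.96 g sodium propionate or 1.10 g sodium butyrate in water to 10 mL. Filter at 0.22 µm and freeze aliquots at -20°C. Adding 1 µL per mL of medium gives 1 mM.

Try acetate at 1 and 10 mM, propionate at 0.3 and 3 mM, and butyrate at 0.1 and 1 mM, since butyrate inhibits histone deacetylases and turns toxic soonest. Add untreated and 10 mM sodium chloride controls. Eight conditions in triplicate fill 24 inserts, with replicates scattered across positions.

Seed about 50,000 cells per collagen-coated 6.5 mm insert and remove the apical medium once confluent. From then, dose the 0.5 mL of basolateral medium at each feed, three times weekly. Mix one tube per condition, prediluting stocks tenfold for the low doses. To study mature epithelium instead, start dosing around day 21 for a week.

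Wash mucus off weekly with warm PBS and watch for leaks or falling resistance. At day 28, fix, stain for MUC5AC and nuclei, and count five fields per insert blind. Acetate around 5 mM from airlift can stall differentiation altogether in mouse airway cultures. That may not hold in human cells, so co-stain ciliated cells for FOXJ1 to check whether any drop is specific to goblet cells. Repeat promising doses in three donors, because inserts are only technical replicates.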